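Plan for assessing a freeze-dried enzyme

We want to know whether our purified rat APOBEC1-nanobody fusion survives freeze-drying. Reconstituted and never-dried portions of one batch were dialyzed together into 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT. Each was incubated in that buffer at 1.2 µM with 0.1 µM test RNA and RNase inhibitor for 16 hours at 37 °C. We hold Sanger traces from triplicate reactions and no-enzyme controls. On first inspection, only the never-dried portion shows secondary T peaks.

The natural first step is to compare peak heights and attribute the difference to lost activity, and that is appropriate here.

Such a reading misleads when purified APOBEC1 is assayed in salty or cool conditions, since about 75 mM NaCl or 25 °C can make sound protein appear dead. Salts concentrated by drying could have caused that. However, both portions were dialyzed into the same 20 mM NaCl buffer and incubated at 37 °C, so no change to the assay is needed.

We will calculate sense-strand T/(C+T) at each cytosine edited by the never-dried portion, then compare replicate means for the two portions against the no-enzyme traces. Values near 25% represent normal activity. Values below 5–10% will be reported as undetectable, since Sanger sequencing cannot exclude residual editing. If the reconstituted portion stays in that range, we will conclude that this drying procedure substantially reduces activity.

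Salt tolerance is not consistent across labs, so anyone moving this assay to another buffer should check it with a salt series.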